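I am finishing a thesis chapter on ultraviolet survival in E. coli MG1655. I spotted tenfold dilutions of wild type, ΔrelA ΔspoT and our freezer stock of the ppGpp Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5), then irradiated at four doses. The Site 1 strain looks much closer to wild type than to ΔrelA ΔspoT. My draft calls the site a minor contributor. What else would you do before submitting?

I would hold that conclusion, because your allele leaves guanine recognition largely untouched. A partly working site could produce those plates even if it normally provides most of the protection.

1. Most importantly, make β′ K615A I619A D622A Q623A with normal ω. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 contacts the backbone.
2. Establish that binding is lost. Mix increasing amounts of purified elongation complex with 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Expect a wild-type Kd near 17 µM and pocket-mutant binding too weak to fit. Affinities are approximate because complexes can precipitate above 12.5 µM. Include your old allele, whose residual binding is suspected but unproven.
3. Redo the plates with the new strain. It should nearly match ΔrelA ΔspoT, although a small gap at low doses may point to additional targets.
4. Move the mutation into ΔrelA ΔspoT. Sensitivity should not rise at doses that leave survivors.
5. Check that the pocket mutant still grows without amino acids, showing that its starvation response persists.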